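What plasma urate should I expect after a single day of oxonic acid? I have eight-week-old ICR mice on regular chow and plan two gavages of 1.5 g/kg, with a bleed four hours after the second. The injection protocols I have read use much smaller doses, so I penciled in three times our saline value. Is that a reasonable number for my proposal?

A threefold estimate could promise a rise you will not detect. In chow-fed ICR mice, one to three days of that oral schedule can leave four-hour urate around the saline value, apparently because uricase is incompletely blocked. Pencil in a ratio near one, although a small or earlier rise remains possible.

For an increase, try 1.5 g/kg inosine with each dose, and expect only about 120 µM. You do not always need a precursor. Seven daily oral doses of potassium oxonate at 250 mg/kg can raise urate in Kunming mice, along with kidney injury.

These expectations have a narrow basis and other labs' results are mixed, so test yours first. Run saline, inhibitor, inosine and the combination, sampling at about one, two, four and eight hours. Dilute plasma immediately in ice-cold 5% perchloric acid and read it within a day, against fresh standards running from below baseline to about 300 µM. Put the pilot's effect size in your proposal, and judge urate's effects by comparing the combination with inhibitor alone.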